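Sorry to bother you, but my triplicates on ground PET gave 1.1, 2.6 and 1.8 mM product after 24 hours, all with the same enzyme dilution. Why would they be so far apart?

Most likely the tubes got different amounts or sizes of PET. Ground powder separates by size, clings with static and settles too fast to pipette evenly, and the rate depends on surface area. Sieve it to a narrow range, such as 150 to 300 µm, and weigh 10 to 20 mg into each tube.

Next, look for powder floating or stuck above the liquid, and for lost volume. Wet the powder in buffer first, seal well, shake enough to keep it suspended, and add enzyme from one master mix.

Particles carried into a UV reading can also cause this. Spin down your existing samples and reread them, since agreement then would mean only the measurement was at fault. If scatter persists, run film discs alongside. Tight disc results implicate the powder, while scattered ones point to pipetting or uneven heating.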